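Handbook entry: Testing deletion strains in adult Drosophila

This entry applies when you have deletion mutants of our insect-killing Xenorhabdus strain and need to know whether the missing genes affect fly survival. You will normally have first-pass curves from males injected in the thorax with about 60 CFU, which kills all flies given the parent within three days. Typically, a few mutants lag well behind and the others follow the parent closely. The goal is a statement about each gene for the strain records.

Recording those other genes as dispensable would misclassify any that make a modest contribution. A few dozen cells can saturate this assay, probably because even a weakened strain overwhelms the fly. Neither tight replicates nor an obviously attenuated strain in the same run excludes this.

1. **Lower the parent dose about threefold at a time until some flies live.** This matters most, because a single step can turn an apparent match into a clear difference.
2. **Test every strain at two doses.** Use one giving 90–95% parent mortality and one about threefold above it, with more than 50 flies per group in each experiment. Begin with 10 and 30 CFU. These starting values have limited support, so adjust them to your titration.
3. **Tolerate dose scatter, but check for empty injections.** At a mean of m cells, the coefficient of variation is 1/√m and the chance of receiving nothing is exp(−m). At 10 CFU these are 32% and under 0.01%. At 3 CFU, 5% of flies get no bacteria, so survival becomes ambiguous.
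4. **Score for about four days, or longer if deaths continue.** Stopping early counts late deaths as survivals.
5. **Plate each inoculum.** Near the threshold, a small underdose makes a normal strain look impaired.
6. **Use a log-rank test against the parent injected in the same session, dose by dose.** Record time to death and final survival, since a mutant may kill later, less often, or both.
7. **Repeat from independent cultures and complement where possible.** This guards against culture effects and unrelated mutations.
8. **Word the record to fit the evidence.** Enter a probable larger contribution for attenuation at both doses, and a probable smaller one for attenuation at the lower dose alone. If only fully lethal doses were used and the curves matched, enter "no difference was detected at this dose."

Further dilution is unlikely to help if many flies already survive the parent. These records apply to injection and do not establish a role in oral infection.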